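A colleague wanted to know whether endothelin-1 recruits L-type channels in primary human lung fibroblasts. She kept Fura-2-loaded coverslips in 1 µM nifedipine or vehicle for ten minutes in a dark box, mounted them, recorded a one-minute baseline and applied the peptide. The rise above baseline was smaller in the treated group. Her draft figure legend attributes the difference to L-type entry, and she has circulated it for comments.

The baseline was taken when the cells were already in nifedipine. That concentration can itself increase calcium in lung fibroblasts, so her smaller response might reflect a higher starting point or partly emptied stores. Even matching baselines would not exclude an earlier transient. Support for this effect is limited, and she should measure it in her cultures.

Her first new experiment should be a challenge with roughly 50 mM KCl, substituted for NaCl, and then endothelin-1. A response to the peptide alone would argue against her legend.

If depolarisation works, she should recover the missing interval on fresh coverslips, imaging for two minutes before nifedipine and throughout the ten-minute exposure. Each cell's change from its pre-drug ratio should be judged against vehicle. A true increase brightens the 340 nm signal and dims the 380 nm signal.

Such an increase would disqualify the original comparison, and subtracting a drug-only trace would not repair it. The legend stands only if a blocker with no effect alone weakens both depolarisation-evoked entry and the peptide response.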